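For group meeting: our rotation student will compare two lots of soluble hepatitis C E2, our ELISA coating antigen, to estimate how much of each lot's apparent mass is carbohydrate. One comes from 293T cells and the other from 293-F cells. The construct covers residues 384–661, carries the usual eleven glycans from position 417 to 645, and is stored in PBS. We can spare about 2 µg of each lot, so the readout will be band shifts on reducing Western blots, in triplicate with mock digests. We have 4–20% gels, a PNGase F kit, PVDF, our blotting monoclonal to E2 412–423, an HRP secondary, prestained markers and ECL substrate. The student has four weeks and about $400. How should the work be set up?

Our 278 residues should give a backbone of roughly 31 kDa plus any tag, so we expect a broad glycosylated band to collapse to about that size. Denaturing first should give PNGase F good access, and glycans from both human cell lines should be susceptible. Glycoproteins and prestained markers migrate imperfectly, but we can tolerate that when comparing apparent masses on the same gel. Any O-linked sugar will remain, so our estimate covers N-linked carbohydrate.

Will we still see the product, though? Our antibody's 412–423 epitope contains the glycosylation sites at 417 and 423, and PNGase F converts each occupied asparagine to aspartate. We would be altering the sequence we use for detection. The antibody may tolerate that, and we can't tell from its mapped range alone. If it doesn't, an empty lane would look like lost protein. Worse, a minority of partly digested molecules retaining those glycans could be the only ones visible, and we would underestimate the carbohydrate. Triplicates and mock digests would not distinguish that from a true endpoint.

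So we want detection that doesn't depend on the epitope. Coomassie would use too much material, but silver should show about 150 ng per lane, and a kit fits the budget. The catch is that PNGase F runs near 35 kDa, where it could be mistaken for stripped E2 or obscure it.

We'll buy the silver stain and include an enzyme-only lane on each stained gel. In week one, the student will use about 500 ng per lot to find the least enzyme that gives a stable endpoint distinguishable from the enzyme band. Three digests and three mocks at 200 ng each will then take 1.2 µg per lot, each split into 150 ng for silver and 50 ng for the Western. We'll report the shift as a fraction of the mock band's apparent mass, relying on the stained gel if the blot loses the product or shows only a higher band.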